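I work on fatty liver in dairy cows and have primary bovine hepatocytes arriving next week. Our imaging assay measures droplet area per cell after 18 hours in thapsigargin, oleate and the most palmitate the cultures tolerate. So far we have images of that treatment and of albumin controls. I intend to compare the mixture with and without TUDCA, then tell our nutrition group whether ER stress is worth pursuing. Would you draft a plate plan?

A quick two-group result could tell your colleagues that ER stress is irrelevant when it does contribute. Near maximal loading, TUDCA may leave lipid unchanged despite reducing it at lower palmitate. Your albumin control also cannot show how much fat the fatty acids would have produced without thapsigargin.

Use the first preparation as a pilot across 0, 50, 100 and 200 µM palmitate. Include 25 µM oleate throughout, since thapsigargin produces little lipid unaided. These are starting values with limited support in human iPSC-derived cells, so establish the range for bovine cells at your albumin ratio.

At each level, cross the presence or absence of 1 µM thapsigargin with the presence or absence of 500 µM TUDCA pretreatment. With carrier alone, TUDCA alone and thapsigargin alone, you will have 19 conditions in 57 triplicate wells. Designate the two lowest loads as primary beforehand.

After 18 hours, call droplet area per cell F for fatty acids alone, S for added thapsigargin, and R for both drugs. Calculate the stressor's share as (S − F)/S and the rescued portion as (S − R)/(S − F). Skip the latter wherever S barely exceeds F. Take the lowest load with a clear gap forward, and confirm rescue in independent preparations.

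Before interpreting anything, compare nuclear counts for cell loss and see whether TUDCA reduces fat in wells lacking thapsigargin. Collect RNA from parallel wells around hour 4 for CHOP and spliced XBP1, as the response may subside by imaging time. If TUDCA fails to suppress these, a flat lipid result is inconclusive. Obeticholic acid, at 20 µM from 24 hours before loading, can lower lipid even at high loads, but validate it as a positive control in cattle cells.

If rescue appears only with light loading, report support for an ER stress contribution under those conditions, noting that TUDCA also acts in other ways.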